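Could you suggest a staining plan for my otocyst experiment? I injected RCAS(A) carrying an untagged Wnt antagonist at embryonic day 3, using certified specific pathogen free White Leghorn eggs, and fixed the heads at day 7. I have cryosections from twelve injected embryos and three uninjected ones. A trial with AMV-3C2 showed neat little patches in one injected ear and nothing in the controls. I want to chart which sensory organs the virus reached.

A chart drawn from AMV-3C2 could include patches the virus never reached. This antibody detects Gag p19, which endogenous proviruses commonly make even in certified eggs, sometimes in clone-like clusters. Expression varies between flockmates, so your three blank controls cannot clear any injected embryo. A blank opposite ear cannot exclude a local patch, and p27 is co-expressed with p19.

Chart the gp85 envelope instead, because your vector is subgroup A and the endogenous loci are subgroup E.

1. Incubate paraformaldehyde-fixed sections overnight at 4°C with chicken anti-subgroup A antiserum, starting at 1:5000. Detect with fluorescent anti-chicken IgY.
2. Titrate on known infected and uninjected tissue, since support for this antiserum is limited and unpublished. Uninjected tissue that stains for Gag is the best control and should be envelope-negative.
3. Include a secondary-only slide to reveal the embryo's own IgY.
4. If the antiserum is unavailable or fails, hybridize with a probe against the subgroup-specific regions of gp85.

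Call an organ infected only on envelope signal, and check expression of the antagonist separately.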